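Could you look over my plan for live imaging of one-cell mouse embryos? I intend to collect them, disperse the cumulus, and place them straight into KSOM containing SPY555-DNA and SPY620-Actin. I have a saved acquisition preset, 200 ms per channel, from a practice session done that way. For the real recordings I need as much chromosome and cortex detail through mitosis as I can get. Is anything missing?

I would add zona removal before staining, and then redo your preset. Small dyes ought to pass through the zona pellucida, but removing it reportedly strengthens zygote labeling considerably. Try that before turning to more light or dye, since either can perturb mitosis.

Watch small batches in acid Tyrode's and retrieve them as soon as their zonae dissolve. Wash at once through several KSOM drops, remembering that they are now sticky and delicate. Give them 1.5 hours in 500 µL KSOM with SPY555-DNA at 1:1,000 and SPY620-Actin at 1:2,000, without oil, at 37°C in humidified 5% CO₂. Wash into imaging medium containing each at 1:1,500, load the chamber, and overlay with oil last.

Your 200 ms was chosen on intact embryos, so it could now clip the signal and deliver needless light. Pilot again on zona-free ones, allowing room for chromosomes to brighten as they condense.

This advice rests on one lab's unquantified observation, so check it with intact siblings stained alongside and imaged at matching, unsaturated settings. Also follow cleavage in unstained embryos of both preparations.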